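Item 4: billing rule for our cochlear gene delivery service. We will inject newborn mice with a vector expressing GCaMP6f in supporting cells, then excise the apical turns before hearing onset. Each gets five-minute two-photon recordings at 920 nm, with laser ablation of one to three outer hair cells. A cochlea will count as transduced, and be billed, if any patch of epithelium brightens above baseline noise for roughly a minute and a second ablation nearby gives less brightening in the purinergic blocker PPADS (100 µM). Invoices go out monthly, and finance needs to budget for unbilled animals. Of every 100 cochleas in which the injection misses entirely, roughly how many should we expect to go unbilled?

What we record is green brightening after ablation, followed by less brightening in PPADS. What we want to bill for is GCaMP expression. It is tempting to assume a missed cochlea stays dark, so we should ask whether tissue with no indicator could pass both steps.

At 920 nm we excite native fluorophores, including flavins, whose signal can change with injury and mitochondrial activity. Laser ablation can also create fluorescent material at the burn, and tissue movement around the wound can bring brighter structures into focus. Our rule accepts any patch, including the lesion, at any amplitude above noise. A real calcium wave spreads across supporting cells within seconds, but we require neither spread nor cellular outlines. A minute of brightening is quite compatible with a metabolic response or wound movement.

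Does PPADS rescue us? Damage releases ATP and drives purinergic responses in these young supporting cells whether or not the vector arrived. The resulting cell shrinkage, scattering changes and metabolic shifts could therefore weaken with the blocker too. PPADS is also coloured and can absorb some emitted light. And the drug always comes with the second ablation, when the tissue may be bleached or desensitised. Even with no systematic effect, a second response would be smaller about half the time, and we have set no minimum reduction.

So the second step probably passes most misses that clear the first. The real uncertainty is how often native signals clear noise at our settings. They are much dimmer than good GCaMP, but searching anywhere around a laser wound is a very permissive test.

We should budget on only about 25 of every 100 complete misses going unbilled. That is a rough judgement, and I am only moderately sure even that it will be a minority. The rule risks charging for failed injections, so before invoicing we should require anti-GFP staining of supporting cells, judged against uninjected tissue.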